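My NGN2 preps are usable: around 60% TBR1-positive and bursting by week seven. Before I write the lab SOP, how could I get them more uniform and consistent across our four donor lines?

You have a sound starting point, so I would test a few changes before locking the SOP. The biggest gains usually come from evening out NGN2 dose and adding early patterning.

1. Standardise the starting cells. Use karyotyped, mycoplasma-free banks within a ten-passage window, and start from undifferentiated cultures at 70 to 80% confluence, seeded as counted single cells.
2. Control NGN2 dose. With lentivirus, use one titred lot and run a puromycin kill curve for each donor. An AAVS1 knock-in is more uniform and worth the months for a long project, while piggyBac is quicker but varies in copy number.
3. Pattern before induction, if you don't already, so forebrain fate is set first. Try 500 nM LDN193189, 1 µM PD0325901 and 1 µM IWP2 for six days, then wash and give 2 µg/mL doxycycline for two days before replating.
4. Specify the replating medium. Use standard Neurobasal with B27 minus vitamin A, keeping doxycycline for the first five days. If you mature in Neurobasal Plus/B27 Plus, switch only after a week, since immediate exposure can push even patterned cells towards posterior fates and lower TBR1.
5. Freeze large batches at the replating step. Test one vial per batch and plate by viable count, adjusting for each donor's survival so that final densities match.
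6. Remove dividing cells if they appear. About 1 to 2 µM Ara-C for 48 hours is usually enough.
7. Keep maturation conditions constant. Use one astrocyte batch at a fixed ratio, reserve supplement lots, and change half the medium twice weekly. Record at a set interval after feeding, because fresh medium alters firing.

I would pilot patterning and the replating medium first, against your current method in your best and worst lines, then confirm the winner with three independent inductions of all four. Run donors side by side so that batch effects don't look like donor differences. If one lags, titrate its IWP2 or try another clone.

Write acceptance criteria from those runs, covering TBR1, FOXG1, peripherin, HOXA1, neuron density and onset of bursting. Don't chase 100% TBR1, as not all cortical neurons express it strongly. If the changes don't narrow the spread, keep your simpler protocol.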